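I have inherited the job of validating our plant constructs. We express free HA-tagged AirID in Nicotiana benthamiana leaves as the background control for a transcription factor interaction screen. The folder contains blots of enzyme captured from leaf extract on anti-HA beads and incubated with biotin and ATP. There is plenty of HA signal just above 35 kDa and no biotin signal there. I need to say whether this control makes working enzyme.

What would working enzyme look like on these blots? Probably just like this. Unlike BioID and TurboID, active free AirID does not detectably biotinylate itself, so all I have established is expression. I still need an answer, because a dead control would make nonspecific hits look specific.

I will supply something it can label. Fresh beads get biotin, ATP and an AviTag protein of about 70 kDa, clear of both the enzyme and the antibody chains. Beads from leaves lacking the construct get the same mixture. Then I will blot the reactions for biotin and read the 70 kDa position. Signal that depends on AirID means it is catalytically active. If there is none, I will check the biotin and ATP as well as the enzyme.

Proximity labelling needs its own test, in which our transcription factor fusion should label a known partner well above the free enzyme control. That fusion may pick up biotin itself.

The evidence on self-labelling is narrow and may not carry over exactly to leaves. Inspecting both positions in the same lane will tell me.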